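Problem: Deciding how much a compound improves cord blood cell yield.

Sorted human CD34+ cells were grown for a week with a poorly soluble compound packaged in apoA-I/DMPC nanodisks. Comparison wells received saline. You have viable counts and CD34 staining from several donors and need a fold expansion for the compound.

A count from disk-treated wells reflects the particle as well as its contents. In sorted mouse Lin− Sca-1+ c-Kit+ (LSK) cultures, cargo-free disks can raise both total and LSK numbers without detectable β-catenin stabilization. HDL's reputation for restraining progenitors comes largely from mutant or fat-fed mice and LDL-stimulated cells, so it does not make a saline comparison conservative. The mouse evidence is thin, and human cells may respond differently, so test yours.

1. Split each donor's cells among saline, empty disks and loaded disks.
2. Match the disks for lipid composition, lipid and apoA-I dose, and feeding times. Match residual detergent or solvent throughout, and titrate empty disks over the whole week.
3. Report viable totals and absolute CD34+ numbers, calculated as viable count × CD34+ fraction of viable cells.
4. For both counts, calculate empty/saline for the carrier and loaded/empty for the compound, then compare with pairing by donor.

Quote loaded/empty as the compound's added effect. Your existing ratio describes the whole formulation.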